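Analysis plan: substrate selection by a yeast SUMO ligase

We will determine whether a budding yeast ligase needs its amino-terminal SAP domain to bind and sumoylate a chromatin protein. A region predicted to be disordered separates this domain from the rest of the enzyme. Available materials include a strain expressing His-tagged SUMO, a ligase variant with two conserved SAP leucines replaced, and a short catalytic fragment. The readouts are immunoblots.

The primary comparison will be between wild type and a new construct that lacks the SAP fold but retains the whole disordered region. The structural prediction will set the boundary.

Neither existing construct can establish necessity by failing. Replacing buried leucines may leave a misfolded domain that interferes with its neighbours, while the short fragment discards additional sequence that may contact the substrate.

Association will be measured by native co-immunoprecipitation. Sumoylation will be measured by denaturing nickel pulldown followed by a substrate blot. Empty vector and an inactive ligase will define background, and inputs will verify comparable abundance.

Preserved association and sumoylation will be reported as dispensability for this substrate under our growth conditions, even if the leucine variant is inactive. A defect will be classed as unresolved until alternative boundaries and self-sumoylation have been examined. Exposed residues will be substituted later to investigate particular contacts.

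The precedent for misleading substitutions is narrow and largely qualitative, so all three altered proteins will share a gel to reveal any disagreement in this enzyme.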